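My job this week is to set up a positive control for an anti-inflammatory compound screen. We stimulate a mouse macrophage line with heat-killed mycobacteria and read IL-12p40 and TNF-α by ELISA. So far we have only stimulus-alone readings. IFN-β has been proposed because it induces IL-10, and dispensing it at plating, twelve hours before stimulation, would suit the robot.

I cannot count on that control to suppress anything. In primary mouse macrophages infected with M. tuberculosis, IFN-β lowers both cytokines when given near infection, yet raises them when given 8–12 h earlier. IL-10 climbs regardless, so it cannot vouch for suppression. That evidence is narrow, and our line needs its own check. I will add IFN-β 12, 8, 4, 2 and 0 h ahead, stimulate and harvest together, and divide by matched stimulus-only wells. I will adopt a schedule only if its ratios repeatedly fall below one.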